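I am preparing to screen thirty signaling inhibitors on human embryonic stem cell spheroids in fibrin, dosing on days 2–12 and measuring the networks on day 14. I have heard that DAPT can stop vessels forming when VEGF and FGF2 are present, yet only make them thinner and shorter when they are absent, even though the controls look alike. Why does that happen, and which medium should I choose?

That difference is real in at least one line, but its cause is unsettled. The factors increase early outward sprouting, whereas basal networks begin mostly inside spheroids. Perhaps sprouting needs Notch more, or perhaps DAPT interacts with strong growth factor signaling however vessels form.

You needn't know which to plan the screen. Basal medium understates DAPT, and supplemented medium understates vessel loss with LDN-193189. Test all thirty in LaSR with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, against each medium's own network-forming vehicle controls, and follow up hits from either.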